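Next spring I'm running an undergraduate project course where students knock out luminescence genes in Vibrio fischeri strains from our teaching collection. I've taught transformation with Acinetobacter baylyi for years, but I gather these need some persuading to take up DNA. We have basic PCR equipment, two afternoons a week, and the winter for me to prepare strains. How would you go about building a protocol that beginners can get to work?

I'd give students cells already carrying a tfoX plasmid, which switches on competence, and spend the winter finding one or two strains that both transform and glow well. Request pLostfoX or its kanamycin version, ES114 as a positive control, and marked genomic DNA from a V. fischeri lab. Pollack-Berti and colleagues (2010) and Visick and colleagues (2018) describe the methods. ES114 is too dim in culture to score by eye, so look for visibly bright strains in your collection, mate in the plasmid and test each, as transformability varies widely.

Target luxA first, because losing it abolishes light. Join an erythromycin cassette to about 1 kb of each flank by overlap PCR, using the recipient's own sequence. Make the mutant yourself and keep its genomic DNA, which usually transforms better than PCR product. It also lets students amplify the whole donor in one reaction.

Grow cells overnight at 24 to 28 °C in Tris minimal medium with N-acetylglucosamine and plasmid selection (1 to 2.5 µg/ml chloramphenicol for pLostfoX). Subculture to reach an OD600 of about 0.3 to 0.5 at class time. Students mix 0.5 ml with roughly 1 µg of DNA, leave it for 30 minutes at room temperature, add 0.5 ml of LBS, recover for at least 90 minutes, and plate on LBS with 2.5 to 5 µg/ml erythromycin. Each pair should include a no-DNA tube and your genomic DNA control. Keep everything out of the 37 °C incubator.

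Allow one afternoon each for PCR, cleanup and gel, transformation, restreaking, and colony PCR with imaging, plus a spare week for repeats. Score fresh growth beside the parent after five minutes of dark adaptation, since old colonies fade.

Rehearse on the real timetable with a novice, aiming for dozens of colonies three runs in a row. If yields are low, lengthen the arms to 2 or 3 kb or recover overnight. If only ES114 cooperates, use it with added 3-oxo-C6 homoserine lactone and a long camera exposure.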